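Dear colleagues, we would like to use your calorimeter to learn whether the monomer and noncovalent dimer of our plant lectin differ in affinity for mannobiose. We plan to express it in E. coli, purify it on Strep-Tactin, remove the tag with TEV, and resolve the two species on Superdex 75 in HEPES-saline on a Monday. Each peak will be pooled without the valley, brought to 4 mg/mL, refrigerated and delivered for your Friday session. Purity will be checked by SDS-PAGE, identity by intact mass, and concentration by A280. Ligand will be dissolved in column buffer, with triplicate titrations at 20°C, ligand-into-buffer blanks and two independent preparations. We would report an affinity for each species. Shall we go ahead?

I am picturing two clean sets of titrations with the same affinity, and asking whether we could believe them. That depends on the tubes still holding different species on Friday.

The dimer is noncovalent, so each pool can start returning towards equilibrium as soon as it leaves the column. Resolved peaks show only that exchange is slow compared with a run of roughly an hour. They say little about four days, and concentrating to 4 mg/mL pushes the monomer towards dimer. Since both pools end up at the same concentration in the same buffer, they would approach the same mixture. Refrigeration may slow this, and a domain-swapped dimer could be stable for weeks, but nothing here establishes that.

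Would your checks notice? SDS-PAGE and ordinary denaturing intact mass both separate the subunits, while A280 counts them regardless of assembly. Two independent preparations would drift alike. Even the fitted stoichiometry per subunit could look normal.

The other risks seem manageable. Column buffer and ligand blanks should deal with dilution heats, and tag removal avoids tag-driven association. Mannobiose may bind weakly, but 4 mg/mL is roughly 130 to 270 µM for a subunit of 15 to 30 kDa, which is workable with enough ligand. The dextran in Superdex can retard some mannose-binding lectins, but that would more likely distort apparent size than prevent separation.

I would go ahead with one precaution, which is to verify the oligomeric state under the conditions of use. Before booking, hold trial pools at 4 mg/mL for four days and run analytical gel filtration, ideally with light scattering, both before and after a titration-length incubation with mannobiose at 20°C. Report separate affinities only if the pools stay distinct. I cannot predict the exchange rate, but I am confident that, unchecked, it could produce a convincing false finding of no difference.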